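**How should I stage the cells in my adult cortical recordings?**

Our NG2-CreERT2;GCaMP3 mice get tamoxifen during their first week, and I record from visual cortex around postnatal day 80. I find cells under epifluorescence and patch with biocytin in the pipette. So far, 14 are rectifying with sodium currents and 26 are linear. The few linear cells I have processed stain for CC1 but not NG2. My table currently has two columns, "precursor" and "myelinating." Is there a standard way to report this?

**Best answer**

That table would credit you with 26 myelinating cells when you may have few or none. Oligodendrocytes become linear and CC1+/NG2− before they build sheaths. More importantly, their native GCaMP3 signal drops as they mature, so searching by eye steers you toward younger cells. Adult cortex keeps producing these, and waiting until day 80 does not remove the preference.

Rename the column "differentiating (putatively premyelinating) oligodendrocytes" and say in the caption that live fluorescence guided selection. Then work through your unprocessed slices.

1. Develop the biocytin and add myelin basic protein (MBP) to your CC1/NG2 panel. You can spread the markers over different cells if you run out of channels.
2. Get the antibodies deep into the tissue, for instance with 1% Triton and a four-night primary incubation. If nearby myelin is unstained at the level of your cell, the result is uninterpretable.
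3. Collect confocal stacks at roughly 0.3 µm spacing and read them plane by plane. Flattening a stack can make another cell's myelin look like part of yours.
4. Sort the cells into three columns. Precursors are NG2+/CC1− and rectifying, with sodium currents. Premyelinating cells are CC1+/NG2− and linear, with ramified branches lacking MBP. Myelinating cells have filled processes that run into MBP+ sheaths, and that observation always overrides the provisional name.
5. Amplify the reporter with anti-GFP in fixed sections and compare the stages you find with those you patched. Sheath-bearing cells that emerge only after amplification suggest you were overlooking them at the rig.

That last step matters because the loss of brightness has not been quantified or explained, and it should not be assumed for other reporters. If your myelinating column ends up empty, it describes your sample and does not mean the cortex lacks those cells.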